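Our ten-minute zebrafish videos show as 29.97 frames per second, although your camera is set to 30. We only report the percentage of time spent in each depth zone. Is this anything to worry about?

No, your results are fine. The 29.97 figure is a standard video rate that many cameras and programs label as 30. Your percentages are the frames in each zone divided by the total frames analysed, so the frame rate cancels out.

Even for absolute times, the difference is only 0.1%, or about 0.6 seconds over ten minutes. If you later report speeds or latencies, or synchronise a stimulus, use 29.97 in the analysis. There is no need to change the camera or reanalyse anything.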